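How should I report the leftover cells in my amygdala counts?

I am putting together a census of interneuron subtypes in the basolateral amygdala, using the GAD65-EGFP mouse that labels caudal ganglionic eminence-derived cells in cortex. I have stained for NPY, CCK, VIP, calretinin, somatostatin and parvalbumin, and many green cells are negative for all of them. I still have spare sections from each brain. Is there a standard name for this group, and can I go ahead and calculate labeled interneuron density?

Most people would call them "other interneurons" and perhaps try another subtype antibody. Both moves assume that green means GABAergic. That works reasonably well for this line in cortex, but in the basolateral amygdala something like a third of the labeled cells seem to be principal neurons. A panel containing only interneuron markers lets them pass unnoticed and inflates your density.

Use your spare sections to stain for CaMKII alongside the subtype markers in several mice. For each animal, divide the number of green cells positive for CaMKII by the number of green cells you inspected. That is your local excitatory fraction. Support for the one-third figure is limited, so ideally verify yours by in situ hybridization for Slc17a7 and Gad1. If you get almost zero, review your scoring and choice of fields.

Then report three groups: confirmed interneurons, principal neurons and unresolved cells. Anything negative for every marker stays unresolved, since the staining may simply have failed. Calculate density from the confirmed interneurons, and show whether including the unresolved group changes your interpretation.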